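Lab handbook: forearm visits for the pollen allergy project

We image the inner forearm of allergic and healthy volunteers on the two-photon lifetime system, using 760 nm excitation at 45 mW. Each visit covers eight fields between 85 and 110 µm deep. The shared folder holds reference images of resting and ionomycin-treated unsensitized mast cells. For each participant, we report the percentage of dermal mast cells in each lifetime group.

1. Measure both groups in skin at matched depths first. The culture brightness order reverses there, leaving long-lifetime cells nearly three times dimmer, though that factor needs confirming on our instrument.
2. Stay at 45 mW and scale the pilot time by photons needed / binned photons obtained from long-lifetime cells, because they are the last to reach a usable count.
3. Set the threshold to retain faint granular cells, since choosing only bright spots inflates the short-lifetime percentage.
4. Repeat two fields with longer exposure and a reduced threshold. If the long-lifetime percentage climbs, adopt those settings and recheck, because cells were being missed.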